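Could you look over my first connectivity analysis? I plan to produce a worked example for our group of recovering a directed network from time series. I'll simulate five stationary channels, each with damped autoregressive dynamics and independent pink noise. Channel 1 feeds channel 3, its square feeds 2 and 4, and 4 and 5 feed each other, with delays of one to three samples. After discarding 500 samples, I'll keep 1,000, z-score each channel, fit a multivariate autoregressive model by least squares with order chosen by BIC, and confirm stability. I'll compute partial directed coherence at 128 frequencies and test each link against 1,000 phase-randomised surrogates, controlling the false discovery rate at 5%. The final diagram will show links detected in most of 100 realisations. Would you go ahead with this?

I'll start with whether there is enough data for the fit. Five channels at order three need fifteen coefficients per equation, which 1,000 samples support comfortably. Discarding 500 should remove transients from well-damped dynamics. Z-scoring changes the magnitude of partial directed coherence, but it does not change which coefficients are zero.

Pink noise gives me more pause, because its long memory is only approximated by the short model BIC will favour. That could disturb the test's calibration somewhat, but the noises are independent and supply no shared drive, so I would not redesign around it. The loop between 4 and 5 is also fine if stable, which you check.

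The squared connections are harder to dismiss. Partial directed coherence comes from a linear model, which sees only covariances. If channel 1 is symmetric about zero, as it will be with ordinary zero-mean Gaussian noise, it is uncorrelated with its own square at every lag. Positive and negative excursions push channels 2 and 4 in the same direction, so the fitted coefficients average to zero however strong the coupling is.

Worse, channels 2 and 4 share that squared input, and conditioning linearly on channel 1 cannot remove it. Whichever receives it first will help predict the other, inviting a false link between them. The surrogates would not protect you, because that correlation is real and independent phase randomisation destroys it, making it look significant. Findings are mixed, however, on how readily nonlinear couplings yield false links that pass this test. Voting across 100 realisations would preserve these systematic errors. I would expect your diagram to recover 1 to 3 and the loop, omit 1 to 2 and 1 to 4, and quite possibly connect 2 with 4.

I would make one change before going ahead: replace both squared terms with linear ones, keeping the same delays. I am very confident that the present design risks a reproducibly wrong diagram, whereas linear coupling gives your group a network this method can represent and a fair demonstration of how to recover it.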